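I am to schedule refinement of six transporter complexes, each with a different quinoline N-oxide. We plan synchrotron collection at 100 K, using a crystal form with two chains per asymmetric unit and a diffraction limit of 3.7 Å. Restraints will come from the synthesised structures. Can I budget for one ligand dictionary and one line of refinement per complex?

I would be assuming that a fragile molecule comes through an energetic measurement unchanged, and such measurements can make new species. Quinoline N-oxides can have their oxygen shifted from nitrogen to a neighbouring carbon, probably by the X-rays. With sharp maps, I would allow time to locate that oxygen in omit density and deposit whichever isomer I found.

But that requires data that can tell the isomers apart. At 3.7 Å, each ring system will be a blob, and a small shift of pose would accommodate either one. Competing refinements would give me no grounds for overruling the chemist's structure.

So I'll book six dictionaries and six refinements, model the compounds as supplied, and state that the maps don't establish their connectivity.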